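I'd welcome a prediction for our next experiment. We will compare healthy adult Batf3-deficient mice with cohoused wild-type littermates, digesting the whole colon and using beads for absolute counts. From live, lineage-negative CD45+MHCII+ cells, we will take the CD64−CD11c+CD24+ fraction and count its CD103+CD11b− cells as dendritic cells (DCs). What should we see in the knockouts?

Differences in gut flora are the usual objection, but cohoused littermates largely answer that.

I paused instead at your reliance on CD64 to remove macrophages. A sorting rule can fail in a particular tissue if another resident meets all its conditions, padding the count and disguising losses. The colon does contain CD64-negative macrophages. They enter the CD103−CD11b+ DC gate, where about 30% of cells are CD14+, and CD26 is needed alongside CD14 to tell them from true DCs.

But an impostor has to pass every gate, including the last. These macrophages lack CD103 and express CD11b, whereas you are counting cells with the opposite pattern. They fail on both axes, so they cannot prop up your numbers.

Intestinal CD103+CD11b− DCs depend on Batf3, so expect a clear population in the wild types and very few in the knockouts. Use your existing panel and read the drop as a loss of those DCs.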